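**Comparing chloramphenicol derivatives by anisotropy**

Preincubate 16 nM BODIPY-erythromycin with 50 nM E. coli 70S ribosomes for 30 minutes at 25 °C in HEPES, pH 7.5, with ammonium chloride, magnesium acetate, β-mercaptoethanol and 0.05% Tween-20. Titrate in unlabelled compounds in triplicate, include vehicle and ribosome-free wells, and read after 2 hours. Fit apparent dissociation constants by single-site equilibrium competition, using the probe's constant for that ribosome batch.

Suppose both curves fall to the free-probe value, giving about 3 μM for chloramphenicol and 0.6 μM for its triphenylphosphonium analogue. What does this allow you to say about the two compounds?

You are measuring binding through a different antibiotic, so the first question is whether the probe distorts the constants. Chloramphenicol binds at the peptidyl transferase centre, next to the macrolide site in the exit tunnel. Partial overlap is sufficient provided binding is mutually exclusive, in which case the probe's affinity is accounted for by the fit. If probe and competitor could readily bind together, you would expect a plateau above the free-probe value. Both curves reach that value, which supports simple competition, and 3 μM is in the usual low-micromolar range for chloramphenicol. A hidden five-fold probe effect is unlikely.

Depletion matters for the probe but hardly for the competitors. Taking an illustrative probe constant of 10 nM, about 80% of it starts bound, and half-displacement needs roughly six times the competitor's constant, or about 17 μM and 3.5 μM. Both greatly exceed the 50 nM of ribosomes. The equilibrium fit should use the full mass balance, and any error in the probe constant or active ribosome concentration would shift both estimates similarly, largely preserving their ratio.

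The preformed probe complex also has to dissociate during the incubation. Macrolide dissociation typically takes minutes to tens of minutes, so two hours allows several half-lives or more. A probe too slow to equilibrate would leave residual anisotropy even at saturating competitor, which you do not see.

You can say that both compounds compete with the macrolide probe on E. coli ribosomes, and that the triphenylphosphonium analogue binds about five times more tightly under these conditions, a difference of roughly 4 kJ/mol. Report 3 μM and 0.6 μM as apparent dissociation constants. They do not establish the analogue's binding pose, or that it inhibits translation or growth more strongly, since those also depend on the nascent peptide and on entry into cells.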